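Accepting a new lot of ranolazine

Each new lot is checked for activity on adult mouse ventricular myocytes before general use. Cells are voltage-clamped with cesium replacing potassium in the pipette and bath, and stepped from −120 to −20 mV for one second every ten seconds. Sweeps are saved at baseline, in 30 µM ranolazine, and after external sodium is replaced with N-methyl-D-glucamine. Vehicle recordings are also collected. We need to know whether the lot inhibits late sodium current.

Ranolazine misleads when the readout is mouse action potential duration, which it prolongs, presumably through other currents. This assay isolates sodium current at a fixed voltage, so the usual analysis holds.

1. Subtract the sodium-free sweep to remove background current.
2. Integrate from 350 to 800 ms to exclude the peak current.
3. Divide by capacitance to allow for cell size.
4. Compare drug with baseline in each cell. Accept the lot if late current consistently falls more than with vehicle, because that distinguishes inhibition from rundown.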